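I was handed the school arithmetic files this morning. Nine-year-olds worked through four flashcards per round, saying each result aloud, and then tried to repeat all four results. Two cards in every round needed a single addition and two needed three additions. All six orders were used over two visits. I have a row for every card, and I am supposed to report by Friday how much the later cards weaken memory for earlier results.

A quick slope against later workload would probably understate forgetting. Results followed by both long cards always come from short cards, and children retain those better. A long card hurts its own result without lengthening its wait, even with balanced positions.

I'll therefore compare delays within matching position and card length, dropping unmatched contrasts. My logistic model needs child, visit, categorical position, own length and later long cards, so that the two costs get separate estimates. I'll also request rounds with other numbers of long cards, since these files cannot separate out earlier workload too.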